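Standardising an assay does not standardise what its subjects have already lived through.

In bone research, marrow from a gene-deleted mouse can yield unusually many bone-resorbing cells in defined medium, while deletion after isolation changes nothing detectable. The donor's body possibly conditions the precursors, making the gene seem to act within them.

In probiotic testing, serum can kill E. coli raised in rich broth but let the same strain multiply if raised in minimal medium. The mechanism is unknown, so what these cases share is a pattern of earlier surroundings shaping later results.

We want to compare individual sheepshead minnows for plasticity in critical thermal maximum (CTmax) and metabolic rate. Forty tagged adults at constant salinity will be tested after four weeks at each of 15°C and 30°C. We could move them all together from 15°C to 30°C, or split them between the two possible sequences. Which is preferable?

Splitting gives individuals different pasts, whose remnants could be read as inherent differences. The parts match as follows.

- **Past environment:** The donor mouse and the broth correspond to the first temperature and trial.
- **Uniform assay:** The culture dish and the serum correspond to the second test.
- **Supposedly inherent trait:** Gene function and serum sensitivity correspond to plasticity.

For direction, we need a fact from related killifish. Their CTmax stays about 1°C higher, and metabolism lower, four weeks after leaving warm acclimation and testing, while earlier cold has no detectable effect on warm readings. If minnows share this, which is only a suspicion, starting warm would reduce apparent CTmax plasticity and exaggerate metabolic plasticity. The opposite sequence would not compensate.

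Move them together, cold first, with constant-temperature controls for time and retesting. To settle the suspicion, run spare fish in both sequences and contrast them at each temperature. A gap only at 15°C would suggest warm carryover, in which case try six to eight weeks for any future warm-to-cold leg.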